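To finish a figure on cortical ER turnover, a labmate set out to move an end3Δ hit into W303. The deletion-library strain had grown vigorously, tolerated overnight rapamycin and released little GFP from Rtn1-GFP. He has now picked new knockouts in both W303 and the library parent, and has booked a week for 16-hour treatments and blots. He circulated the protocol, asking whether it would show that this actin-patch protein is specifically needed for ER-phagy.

Rebuild the week around acute depletion and an early readout, because fresh end3Δ cells die extensively during 16 hours in rapamycin. A vigorous library copy has probably acquired a suppressor, so even knockouts in its own parent should be expected to be sick. Death confounds reporter delivery and cleavage, and scaling up cannot correct that.

Begin by spotting the library strain, parents and new knockouts at 25 and 37 °C. The null should be temperature sensitive. If only the new strains are, take them as your guide. This suggests suppression without identifying a mutation, and library copies may differ.

Next, use a viability stain on the new strains early and late in treatment. The evidence for death is qualitative, so you need your own dead fraction. Keep the overnight endpoint only if they remain viable.

Otherwise, put auxin-inducible degrons on both End3 and its partner Pan1. Pretreat with 250 µM auxin for 90 minutes, confirm that the proteins are gone, and add rapamycin to 200 ng/mL. Run a vehicle control and an auxin-treated strain lacking the degrons alongside.

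Do not leave these cultures overnight, since acute loss can kill as well. Rtn1-GFP is degraded too slowly for a short blot assay, so image tagged Atg11 and Atg40 at zero and three hours. Divide the Atg11 puncta that coincide with Atg40 by all Atg11 puncta and multiply by 100. Expect about a threefold increase in controls and a smaller one if this step is impaired.

That measurement does not demonstrate degradation. Use the booked 16-hour blots for milder mutants of the pathway, such as myo5Δ, scs2Δ scs22Δ or osh2Δ osh3Δ. Report free GFP over free plus fused GFP, relative to wild type.

Finally, test bulk autophagy with Pho8Δ60 or GFP-Atg8 cleavage. The figure can claim a specific requirement only if that remains intact.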